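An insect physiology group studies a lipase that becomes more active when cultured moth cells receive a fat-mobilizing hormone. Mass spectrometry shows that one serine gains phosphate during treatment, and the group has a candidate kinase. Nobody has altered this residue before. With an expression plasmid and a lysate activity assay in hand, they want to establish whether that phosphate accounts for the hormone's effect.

Build both the alanine and the glutamine mutant, and choose between them by resting activity before looking at any hormone response. The reason follows from what the assay adds together.

Unstimulated cells carrying empty vector give a background, V. Cells expressing an amount E of wild type, with specific activity a, give W = V + Ea. A mutant that retains a fraction r of that activity gives M = V + rEa at equal expression. If hormone multiplies the mutant's activity by f, its contribution rises by rEa(f − 1). This is zero when regulation is lost (f = 1), but also when the enzyme is dead (r = 0). A flat response from the customary alanine mutant cannot distinguish the two.

Nor can side-chain resemblance supply r. At Ser-505 of mammalian phospholipase D1, alanine reportedly destroys basal activity while the larger glutamine preserves it. That is thin evidence from a single site, so either residue might win in the moth enzyme.

1. Measure M, W and V without hormone, matching construct expression. Rearranging gives r = (M − V)/(W − V). The simpler M/W would credit a dead mutant with endogenous activity. If V dominates, silence the native lipase and express resistant constructs.

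2. Keep a mutant whose r is near one within replicate variation, and reject any near zero. If neither qualifies, these mutants cannot isolate the phosphate's role. The rule does not apply if resting activity itself needs this phosphorylation, since both substitutions should then lower it.

3. Assay the chosen mutant and wild type with and without hormone, reporting absolute activities and fold changes. A normal baseline with a lost rise supports the hypothesis, provided the kinase still activates and mutant phosphorylation falls.

4. Add a catalytically inactive lipase to show how total loss of function affects downstream readouts. The chosen mutant should instead resemble wild type at rest. Also try glutamate, which may mimic the phosphate and raise activity without hormone.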